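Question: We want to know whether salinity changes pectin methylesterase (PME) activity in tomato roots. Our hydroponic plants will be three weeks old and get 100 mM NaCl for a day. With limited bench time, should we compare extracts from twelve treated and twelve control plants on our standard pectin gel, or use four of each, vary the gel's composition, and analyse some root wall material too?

Best answer: Consider what survives the trip from root to well. You are changing the solution in which an enzyme works, then exchanging that solution for one common to all samples. A change in the quantity of enzyme survives such an exchange. A reversible response to its surroundings disappears, however many replicates you run.

In your first design, the gel's ions replace those of the root wall, which would pull treated and control values together. You could get a very precise "no effect" from roots whose pectin is changing. Arabidopsis seedlings set just this trap: their extracts look alike after salt treatment, although their pectin loses methyl esters, probably because salt stimulates the PME already present. For tomato that is only a suspicion, but your second design can test it, so choose that one.

Extract with 500 mM KCl so that you aren't giving the controls NaCl, and load equal buffer volumes, since potassium can affect PME too. Run every extract at 5 µg protein per well on plain gel and on gel with 100 mM added NaCl, with boiled extract on each. Larger halos from the same extract on salt would show direct activation, while treated versus control on plain gel tests extractable activity. Then spot hot-water wall extracts, at 5 µg sugar each, and probe with the antibody 2F4 to see whether de-esterified pectin increases in the treated roots.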